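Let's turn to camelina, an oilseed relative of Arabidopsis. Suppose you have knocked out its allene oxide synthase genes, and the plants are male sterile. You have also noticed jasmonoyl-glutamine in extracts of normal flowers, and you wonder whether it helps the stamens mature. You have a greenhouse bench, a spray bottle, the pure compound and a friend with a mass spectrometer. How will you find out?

Start by asking whether your experiment could discover the hormone we already know, JA-Ile. In Arabidopsis, a spray experiment would miss it. Methyl jasmonate dependably makes deficient plants fertile, the free acid does a poor job, and JA-Ile does next to nothing. We suspect that conjugates can't get into closed buds in time. That evidence is slim, and camelina may differ, so you check first.

Take three groups of six or more plants. Give one your vehicle, 0.1% Tween-20, another 440 micromolar methyl jasmonate, and the third 500 micromolar JA-Ile. Spray every day for two weeks, and put the methyl jasmonate plants elsewhere, because it travels through air. If they stay sterile, troubleshoot. If they set pods, you know the plants can respond. Only the JA-Ile group tells you whether a conjugate can work this way.

Can your friend settle it by finding the compound in flowers? No. Grinding a flower erases where everything was. A sterile flower can contain a normal-looking amount of hormone.

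So if JA-Ile fails, change something substantial. Dips and stronger solutions are poor bets. You might place it inside buds, or switch to COI1 binding with several JAZ partners, though I can't promise either will work. Once JA-Ile rescues time after time, give your candidate the identical treatment beside all three controls. Count responding plants and pods on each, ignoring stray pods that never recur.

If both conjugates fail, you have no verdict. If only yours fails, it is weaker or arrives less well. And if it works? The plant may have converted it to JA-Ile. Test that in Arabidopsis aos gh3.10 jar1, confirming by LC-MS, against blanks and untreated aos, that JA-Ile is undetectable. Rescue there probably doesn't need JA-Ile, although some other metabolite could still deserve the credit.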